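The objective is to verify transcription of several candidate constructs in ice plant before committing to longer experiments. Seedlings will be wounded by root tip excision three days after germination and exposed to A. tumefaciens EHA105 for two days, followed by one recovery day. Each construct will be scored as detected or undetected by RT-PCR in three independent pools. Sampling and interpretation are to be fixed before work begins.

RNA will be extracted from cotyledons only. Although excision boosts transformation, the wound does not mark the site of expression. Under these conditions GUS activity is concentrated in cotyledons and undetectable in roots, so sampling near the cut could lead us to reject functional constructs. Pooling entire seedlings would probably weaken the signal.

This choice rests on sparse evidence from staining, which cannot exclude low root expression. Each infection will therefore include a companion batch receiving intron-containing GUS with the same strain and promoter. These seedlings will be stained whole and scored by organ, and the mapping will be repeated if the plant, strain or delivery method changes.

Seedlings per pool will equal the target mass divided by the measured mass of a cotyledon pair, keeping within column capacity. Until our own counts are available, we will assume that about one seedling in four contributes no expressing cotyledons. Samples will be blotted and frozen on cutting.

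Every assay will include plant reference, no-RT and plasmid controls. A construct will be scored as undetected only if the controls behave correctly and the companion cotyledons stain.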